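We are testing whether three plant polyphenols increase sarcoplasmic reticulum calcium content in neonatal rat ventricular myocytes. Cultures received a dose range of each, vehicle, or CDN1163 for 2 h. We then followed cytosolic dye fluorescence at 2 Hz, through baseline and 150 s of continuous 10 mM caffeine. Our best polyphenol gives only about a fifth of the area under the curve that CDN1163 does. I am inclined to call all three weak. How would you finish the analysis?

Calling them weak now could mistake slow calcium removal in your control for a larger store. Area grows whenever fluorescence lingers. In HL-1 cells, high CDN1163 doses can extend half-decay from seconds to nearly a minute, which SERCA activation alone need not do. Whether rat myocytes behave likewise is uncertain, so first overlay your CDN1163 and vehicle traces, scaled to equal height.

Next, replace area with ΔF, the peak minus baseline, and express it as 100 × ΔF / mean vehicle ΔF on the same plate. Avoid dividing by the CDN1163 peak, since delayed removal may raise that too.

For every trace, also measure the interval from peak to baseline + ΔF/2, recording a lower bound where necessary. Plot both measures against dose. A taller peak with vehicle-like decay supports greater loading. Treat markedly slowed doses as confounded, including polyphenol doses. Twice vehicle is a sensible starting threshold, though unvalidated.

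Compare the polyphenols at the remaining doses. Attributing gains to SERCA needs a microsomal ATPase assay, and attributing slowing to the Na⁺/Ca²⁺ exchanger needs direct measurement.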